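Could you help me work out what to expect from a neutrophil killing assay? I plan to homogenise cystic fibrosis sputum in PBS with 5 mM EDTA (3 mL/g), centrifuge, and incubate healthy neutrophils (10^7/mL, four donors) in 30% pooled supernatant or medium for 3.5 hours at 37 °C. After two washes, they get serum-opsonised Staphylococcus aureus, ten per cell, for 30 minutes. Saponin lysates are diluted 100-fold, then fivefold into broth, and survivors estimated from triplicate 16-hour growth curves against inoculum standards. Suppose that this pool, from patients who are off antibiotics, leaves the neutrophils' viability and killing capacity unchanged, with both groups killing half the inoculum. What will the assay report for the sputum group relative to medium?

Let's follow a neutrophil. It spends 3.5 hours in sputum components and roughly 1 mM EDTA, which ties up calcium and magnesium. We wash it twice, and provided the final medium supplies those ions, it can engulf normally. By your supposition, it then kills as well as its control.

Now we follow a surviving staphylococcus. Could leftover EDTA or sputum antimicrobials delay its growth and make it look dead? If each wash leaves roughly 5% behind, we get 400-fold dilution, then another 500-fold before growth. EDTA ends up at a few nanomolar. Proteins stuck to neutrophils wash out less well, but are still diluted 500-fold into rich broth, so an appreciable delay is unlikely.

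Could it have company? Unfiltered supernatant may contain the patients' bacteria, which can multiply during the incubation. However, they face the clarifying spin, the neutrophils and two washes, and must then rival about 5 × 10^7 surviving staphylococci per mL. Even a rough allowance of 10^6 per mL adds only 2%. Sputum-treated neutrophils without added staphylococci would reveal an unusually heavy load.

We should therefore see overlapping growth curves and about 50% killing in both groups, putting the sputum group at roughly 100% of the medium control.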